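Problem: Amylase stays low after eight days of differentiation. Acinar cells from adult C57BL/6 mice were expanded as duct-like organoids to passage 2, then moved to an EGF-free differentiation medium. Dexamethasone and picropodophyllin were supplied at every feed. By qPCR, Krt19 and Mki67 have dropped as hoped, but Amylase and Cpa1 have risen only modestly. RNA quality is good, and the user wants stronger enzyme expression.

Likely cause: The drugs stayed in too long. Both start acinar redifferentiation, but beyond day 4 dexamethasone lowers Amylase and Cpa1 mRNA, and picropodophyllin lowers at least Amylase. The strong late rise follows their removal. Krt19 and Mki67 fall whether or not you remove them, so those markers cannot confirm maturation.

Remedy: Restart with early-passage organoids. Feed medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2. On days 4 and 6, exchange all the medium for the same formulation without either drug, then harvest on day 8. A partial change leaves drug behind, and omitting the drugs altogether loses the early trigger.

Verification: Run this schedule beside continuous treatment and base medium alone. Sample on days 0, 4 and 8, and decide by Amylase and Cpa1. If induction remains weak, check Fkbp5, Tsc22d3 and Sgk1 on day 4 to confirm that the dexamethasone was active.

Expect partial recovery that declines with passage. Evidence for the timing is limited, so confirm the gain in several mice.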